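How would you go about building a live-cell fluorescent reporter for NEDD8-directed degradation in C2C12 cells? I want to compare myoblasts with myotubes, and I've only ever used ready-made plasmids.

I'd fuse non-cleavable NEDD8 to the N-terminus of EGFP through a spacer, because a direct fusion can stay nearly dark even when it accumulates. Make a stable lentiviral pool, since myotubes transfect poorly.

1. Design an EF1α-driven NEDD8-spacer-EGFP-IRES-mCherry cassette in a puromycin-selectable vector, using an eight-residue spacer such as SIINFEKL. Change NEDD8 precursor glycines 76 through 78 to alanine to block most cleavage. The mCherry corrects for expression changes during differentiation.
2. Order it cloned and sequenced, which is easiest for a first construct. Get matching plain EGFP and Ub-G76V-EGFP controls, the latter to reveal general proteasome changes.
3. Package under your lentiviral biosafety approval. Transduce early-passage myoblasts to about 30% positive with 8 µg/ml polybrene, then select in roughly 2 µg/ml puromycin. Stay below 70% confluence to preserve fusion, and freeze stocks early.
4. Validate with 10 µM MG132 for four hours or, for stronger accumulation, 10 µM MLN7243 (ubiquitin E1 inhibitor) for three. Blot to confirm an intact fusion near 36 kDa. The spacer may behave differently in C2C12, so compare fluorescence gained per unit of band intensity gained with Ub-G76V-EGFP. If yours is severalfold dimmer, change the spacer or rely on blots.
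5. Differentiate near-confluent cells in 2% horse serum for four to six days on gelatin-coated optical plastic, which holds myotubes better than glass.
6. Compare GFP/mCherry by imaging, as myotubes are unsuitable for flow. Subtract stage-matched parental autofluorescence, and confirm rapid turnover and any differences by blotting a 50 µg/ml cycloheximide chase.

PiggyBac is a good virus-free alternative. If you mean neddylation-dependent cullin activity, replace NEDD8 with a cullin substrate degron, such as the HIF-1α oxygen-dependent degradation domain, and validate with 1 µM MLN4924.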